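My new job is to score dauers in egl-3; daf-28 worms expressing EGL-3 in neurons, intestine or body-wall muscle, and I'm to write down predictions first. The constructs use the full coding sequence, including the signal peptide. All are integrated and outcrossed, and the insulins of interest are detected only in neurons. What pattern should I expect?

Mosaic loss of arrays would ordinarily blur the counts, but these transgenes are integrated.

I'm tempted to predict rescue only where the substrate is made. Yet that presumes the protein stays home, and one addressed for export may catch up with its substrate outside. Gut or muscle could be a supplier for the neuronal insulins. If I write "neurons only", I may misread real rescue as a strain mix-up.

What is known, though thinly supported, is that intestinal EGL-3 can match or beat neuronal EGL-3 in this assay, and muscle can rescue partly. Secretion is only the suggested reason. Other labs get rescue from specific neurons alone for other phenotypes, so I must check the pattern here.

I'll tentatively predict substantial rescue from neurons and gut, and some from muscle. I'll score each against non-transgenic siblings from the outcross and measure expression before ranking them. Even a clear winner won't tell me where EGL-3 is normally required. For that, I'll request neuron-specific and gut-specific removal in daf-28 animals, plus single-copy rescue.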